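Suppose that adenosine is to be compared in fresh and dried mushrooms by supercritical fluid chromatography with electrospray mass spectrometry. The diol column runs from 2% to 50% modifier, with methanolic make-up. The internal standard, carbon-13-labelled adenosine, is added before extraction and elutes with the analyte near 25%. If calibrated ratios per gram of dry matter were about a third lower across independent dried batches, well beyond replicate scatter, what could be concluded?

The claim rests on a comparison with a reference, which is trustworthy only if both signals respond alike to measurement. On exon arrays, for example, an algorithm that exaggerates whole-gene changes makes normally spliced gene segments appear to be skipped or included.

The 2% start suggests a related risk. A standard that elutes while the mobile phase is almost all CO2 can give unsteady areas, probably through spray pulsing, and pass that noise to analytes measured later. For this to happen, however, the standard must experience something that the analyte escapes. Here they enter the source together, well up the gradient, so fluctuations in the spray affect both and cancel.

The ratios can be read in the ordinary way, with no change to the gradient. The dried mushrooms would contain about a third less extractable adenosine.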